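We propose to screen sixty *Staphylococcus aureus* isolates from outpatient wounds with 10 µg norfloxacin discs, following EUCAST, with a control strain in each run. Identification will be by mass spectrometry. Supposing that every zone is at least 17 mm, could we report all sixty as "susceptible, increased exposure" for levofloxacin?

**Review:** This applies a shared cutoff to a single species, so I considered whether it fits. A general threshold misleads when the group being tested differs from those that established it, in the very quantity being measured. *Staphylococcus pettenkoferi* illustrates the danger. Its levofloxacin-resistant isolates can pass at 22–25 mm, probably because its usual zone is about 36 mm, so unusually small passes in that species need a minimum inhibitory concentration.

Your isolates, however, are *S. aureus*, for which this screen is well validated. No extension to an unfamiliar species is involved. Proceed as written: with controls in range and zones of at least 17 mm, report levofloxacin as "susceptible, increased exposure", without additional testing.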